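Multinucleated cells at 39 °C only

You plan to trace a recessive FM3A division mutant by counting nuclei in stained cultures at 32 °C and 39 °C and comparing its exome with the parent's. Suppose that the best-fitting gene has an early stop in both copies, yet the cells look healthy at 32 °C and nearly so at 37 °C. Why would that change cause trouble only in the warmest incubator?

Complete gene loss can give this pattern. FM3A cells without DIAPH3 divide normally when cool, become multinucleated at 39 °C, and are rescued when the protein is restored. Why they need it only when hot has not been determined. Warmth may impose a new demand, or a substitute protein may fail.

Keep the stop variant beside any homozygous missense candidates in cell division. Healthy growth at 37 °C does not clear the gene.

First, compare wild-type cDNA with empty vector at 32 °C and 39 °C. If it is expressed and does not help, turn to the other candidates. If it rescues, blot mutant and parent from 32 °C cultures with an antibody directed before the stop. A short product could be heat-labile, while no product points toward a null.

Next, delete the gene in parental cells kept at 32 °C and shift them up. If they stay normal, pursue the fragment or another mutation. If they become temperature-sensitive and cDNA corrects them, report that loss of the gene is sufficient.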